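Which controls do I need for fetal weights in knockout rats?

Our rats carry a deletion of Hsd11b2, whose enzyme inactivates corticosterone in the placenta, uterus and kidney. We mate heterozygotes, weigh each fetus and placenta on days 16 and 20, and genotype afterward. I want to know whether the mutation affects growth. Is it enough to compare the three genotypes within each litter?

Best answer: No. Your wild-type fetuses have a mutant mother and mutant neighbors, so their growth may be altered too. Anything the whole litter shares cancels out of your comparison.

Run wild-type × wild-type matings concurrently, using colony breeders matched for age and parity. Keep the two wild-type groups separate. At each age, null minus wild-type littermate estimates the fetal genotype effect, while wild-type littermate minus offspring of wild-type parents estimates the shared effect. Add them for the total. Count dams as replicates between crosses. Evidence for such masking is narrow, so measure it in your rats.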